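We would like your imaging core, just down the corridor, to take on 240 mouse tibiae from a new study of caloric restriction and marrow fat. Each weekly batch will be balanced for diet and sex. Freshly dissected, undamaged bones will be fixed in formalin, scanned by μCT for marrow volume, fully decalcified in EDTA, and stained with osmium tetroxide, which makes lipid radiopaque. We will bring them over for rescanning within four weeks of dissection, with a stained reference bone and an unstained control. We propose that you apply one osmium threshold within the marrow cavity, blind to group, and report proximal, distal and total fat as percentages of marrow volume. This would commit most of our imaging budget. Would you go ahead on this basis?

The decision turns on whether anything could distort the diet comparison while passing the proposed controls. Residual mineral is the first candidate, since bone and osmium both appear dense. Full decalcification removes that overlap, and the unstained control shows whether background reaches the threshold. Osmium also stains fat outside the bone, but restricting analysis to the cavity excludes it.

The denominator could mislead because caloric restriction can alter bone geometry. Here each marrow volume is measured while the mineral is present, so each bone supplies its own denominator, and aligning the two scans is routine. Separate proximal and distal values also suit the known biology: proximal fat responds strongly to diet, whereas distal marrow is already largely fatty and could dilute a change in the total.

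Drift across 240 bones is another possibility. Weekly batches balanced for diet and sex keep staining variation from masquerading as a group effect, while the reference bone tracks the scanner. One blinded threshold is then appropriate. Formalin and EDTA are aqueous and preserve stored triglyceride, no solvent step is proposed, and four weeks accommodates decalcification without prolonged storage.

Penetration deserves the most thought. Osmium is consumed as it enters fat and can leave unstained cores in thick deposits, which would risk understating the fattest samples. However, mouse tibial marrow is only about a millimetre across at most levels, and narrower where fat is densest. As a matter of established practice, whole decalcified mouse tibiae stain well enough to reveal the expansion caused by caloric restriction. Nothing stated takes these specimens outside that range, and cutting them open would risk losing marrow.

Finally, osmium reacts with unsaturated lipid, so a dietary change in composition could alter brightness. Adipocytes should still lie far above background, and the outcome is thresholded volume, which is less sensitive to composition than intensity would be.

The method fits the specimens, and the plausible sources of a false group difference are already controlled. Confidence is high enough to justify the budget, and the core should take on the work as proposed.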